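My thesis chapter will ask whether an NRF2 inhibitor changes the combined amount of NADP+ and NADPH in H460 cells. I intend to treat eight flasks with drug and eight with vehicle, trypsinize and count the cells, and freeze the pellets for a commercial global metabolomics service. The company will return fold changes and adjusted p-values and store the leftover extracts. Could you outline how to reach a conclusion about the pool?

Your cells will be trypsinized before their metabolism is stopped. That might shift the pool differently in the two groups, although this explanation is unproven. What is known, from a single case in lung cancer cells, is that an untargeted workflow can reverse the NADP direction despite replicates and controls.

Leave the stored extracts alone, since rerunning them cannot undo harvest or extraction. Grow new drug and vehicle cultures, for example five of each. Give the attached cells two PBS washes and quench on dry ice in acidified acetonitrile:methanol:water (2:2:1) with 15N5-ADP as internal standard. Protect NADPH by promptly adjusting to pH 8 with 2 M ammonium bicarbonate, 3 volumes per 22 of extract. After three rounds of freeze-thawing and sonication, centrifuge, keeping extracts on ice. Measure each form by calibrated, targeted LC-MS, and express both datasets per cell.

If they match, state that direction. If they clash, test recovery by spiking both groups with each form at extraction. Present the targeted result with the discrepancy, or withhold a direction if unequal recovery could account for it.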